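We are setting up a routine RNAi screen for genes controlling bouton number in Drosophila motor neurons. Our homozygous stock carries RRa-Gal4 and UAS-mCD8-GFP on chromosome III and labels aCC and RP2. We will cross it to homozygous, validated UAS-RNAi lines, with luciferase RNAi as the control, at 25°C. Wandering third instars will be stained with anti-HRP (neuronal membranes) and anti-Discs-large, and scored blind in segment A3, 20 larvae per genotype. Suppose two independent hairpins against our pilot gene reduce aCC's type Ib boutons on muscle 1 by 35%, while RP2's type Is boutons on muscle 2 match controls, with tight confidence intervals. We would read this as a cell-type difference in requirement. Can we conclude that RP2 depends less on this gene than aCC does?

The proposed comparison has real strengths. Two independent hairpins make an off-target explanation for the aCC phenotype unlikely, luciferase RNAi controls for engaging the RNAi machinery, and blind scoring in one segment limits bias and anatomical variation. Discs-large helps distinguish Ib from Is boutons, while tight intervals rule out a large effect hidden by noise at the RP2 terminal on muscle 2.

The inference also requires that both neurons lose a comparable amount of the gene product. Between the cross and the bouton count, Gal4 must be expressed, drive enough hairpin and keep doing so while existing protein decays and the terminal grows. Validating a hairpin shows that it can work, but does not establish depletion in each of these cells.

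The stock's labelling of both neurons might seem to settle this. However, that stock is homozygous, and the scored offspring carry only one copy of the driver. RRa-Gal4 is based on even-skipped regulatory sequences, and its larval expression need not be equally strong or sustained in aCC and RP2. With one copy, it may be weak or absent in some cells. Stable mCD8-GFP can also remain visible after driver activity has fallen.

The readout would conceal such a failure, because anti-HRP stains a terminal whether or not its neuron ever expressed the hairpin. Poorly depleted RP2 neurons would give normal counts with tight intervals, and both hairpins would agree because they share the driver. Scoring only GFP-positive terminals would remove the outright failures, but would not establish equal knockdown. Unequal depletion has not been demonstrated, yet it predicts exactly the proposed result.

The data would therefore support a requirement in aCC, but not a lesser requirement in RP2. Before making that claim, I would require measurement of the target protein, or failing that its transcript, in identified aCC and RP2 cells of the actual RNAi and control offspring. Unless RP2 proves at least as depleted, its result should be reported only as no detected change with this driver.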